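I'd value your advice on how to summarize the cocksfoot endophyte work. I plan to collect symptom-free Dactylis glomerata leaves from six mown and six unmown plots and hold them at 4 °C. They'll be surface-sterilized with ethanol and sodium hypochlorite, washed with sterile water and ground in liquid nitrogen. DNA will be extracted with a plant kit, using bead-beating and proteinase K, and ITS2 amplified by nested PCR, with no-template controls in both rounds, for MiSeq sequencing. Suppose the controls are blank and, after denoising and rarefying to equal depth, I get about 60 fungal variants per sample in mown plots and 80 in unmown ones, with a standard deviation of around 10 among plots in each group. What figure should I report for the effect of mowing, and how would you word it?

Ethanol and hypochlorite kill surface fungi and the bleach degrades much of their DNA, so ITS2 sequencing mainly samples what is inside the leaf. Nested PCR then favours some templates over others, which makes the variant count an index of richness. Could that create your gap? It would have to act differently on mown and unmown samples, and yours share the same processing and read depth, with clean PCR controls. I'm comfortable with the comparison.

So I'd report 20 fewer variants per sample, or 25% lower richness, in mown plots. Taking the plot as the replicate, the standard error of the difference is 10 × √(2/6), about 5.8. With ten degrees of freedom, that gives a 95% confidence interval of roughly 7 to 33.

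I'd write: "Rarefied fungal ITS2 variant richness in surface-sterilized Dactylis glomerata leaves was 25% lower in mown than in unmown plots (means 60 and 80, SD about 10, six plots each; difference 20 variants, 95% CI 7 to 33; p ≈ 0.006)."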